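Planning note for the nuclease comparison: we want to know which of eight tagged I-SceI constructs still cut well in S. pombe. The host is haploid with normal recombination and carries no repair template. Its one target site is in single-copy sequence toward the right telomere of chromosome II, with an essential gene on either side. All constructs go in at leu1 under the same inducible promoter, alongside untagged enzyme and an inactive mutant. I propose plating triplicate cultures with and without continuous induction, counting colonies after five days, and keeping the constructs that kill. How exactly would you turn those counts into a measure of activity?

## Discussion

Does death really report cutting here? I first look for ways to survive a break. There is no homolog or donor. A sister chromatid carries the same site and gets cut too. Accurate end joining restores the target for another round. Single-copy surroundings make annealing between repeats unlikely.

Could cells shed the chromosome end? That would lose an essential gene. Circularising the chromosome after that loss would not help. Mutations in the site or enzyme allow escape, but I expect those to be uncommon.

Could something else kill? The induction conditions could affect growth, and so could the burden of extra protein. The inactive mutant covers both reasonably well. A tag could be toxic, but ordinary tags seldom abolish colony formation. Tags can also alter abundance or nuclear entry. That is part of whether a construct works in cells, so I would let it count.

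How would I score the plates? For each culture, I would divide induced colonies by uninduced colonies, correcting for dilution and volume. I would divide that fraction by the geometric mean fraction for the inactive mutant. The negative base-ten logarithm of the result is the log kill. Zero means no detectable killing, and two means 99 percent killing. I would report the mean and standard deviation of the three values beside those for untagged enzyme. For an empty plate, I would substitute three colonies and report the log kill as a lower bound.

Is this a cutting rate? No. Continuous induction can bring several good enzymes to the same survival floor, so I would treat those as tied.

I am fairly confident the assay answers your question. Go ahead as planned, and keep constructs whose log kill approaches that of untagged enzyme.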